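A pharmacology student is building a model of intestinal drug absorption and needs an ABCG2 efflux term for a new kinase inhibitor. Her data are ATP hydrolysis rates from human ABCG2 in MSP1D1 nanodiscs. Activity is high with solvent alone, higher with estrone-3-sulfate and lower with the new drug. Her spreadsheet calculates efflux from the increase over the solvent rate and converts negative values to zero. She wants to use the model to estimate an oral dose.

**Question 1. Do the data justify an efflux term of zero?**

They do not. The rate is approximately v = (1 − f) × v_empty + f × v_loaded, with f representing the share of transporters cycling with drug. Subtracting the solvent rate leaves f × (v_loaded − v_empty), which can be negative while transport continues. Nanodiscs make this more likely by raising v_empty. The transported drug topotecan, for instance, increases hydrolysis in liposomes and decreases it in these discs. If her drug acts similarly, omitting efflux could overestimate absorption and give too low a dose.

**Question 2. Does the response to estrone-3-sulfate validate her calculation?**

It shows only that the protein responds and that its basal rate is below its maximum. Each substrate has its own loaded rate. ABCG2 must squeeze its drug cavity as it closes to hydrolyze ATP, and bulkier cargo probably delays that movement. This explanation is inferred from structures with very few substrates, so she cannot settle the matter from her drug's size.

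**Question 3. How should she obtain a usable term?**

The essential change is to measure movement of the drug itself.

1. She should compare solvent, drug, estrone-3-sulfate and a known inhibitor on one preparation, beginning at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 50 µM substrate.
2. She should vary the drug concentration and verify the direction with a second reconstitution.
3. She should repeat this in proteoliposomes, examining absolute rates alongside fold changes to see whether the effect reverses.
4. She should measure initial drug uptake into vesicles at several concentrations and subtract uptake without ATP. Displacing a labeled substrate is insufficient.
5. She should fit the efflux term to those transport rates and scale it to intestinal transporter abundance.

Even a positive hydrolysis signal cannot replace step 4, because ABCG2 can spend roughly twenty ATP for each molecule it moves.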